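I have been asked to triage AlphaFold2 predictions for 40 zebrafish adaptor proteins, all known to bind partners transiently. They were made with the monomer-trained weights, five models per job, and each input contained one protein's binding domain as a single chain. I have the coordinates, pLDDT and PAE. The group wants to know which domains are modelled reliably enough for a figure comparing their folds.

Is there any reason to distrust the confidence scores here? There would be if these weights had been used to dock two proteins. Both chains can then fold well while sitting in the wrong arrangement, and interface energy after constrained relaxation tends to identify correct poses better. Even there, labs report mixed results, and I would check it against solved complexes.

These files each contain one chain, however. There is no docking to get wrong and no energy between chains to calculate. The question concerns local structure, which is what pLDDT was trained to assess.

I will go ahead and take the model with the highest mean pLDDT for each domain. As usual, I will read values above 90 as very confident and 70 to 90 as generally reliable for the backbone, and treat lower stretches cautiously. I will inspect the per-residue trace so that floppy ends do not disqualify a sound core, and look at PAE to confirm that each domain forms one confident unit. Then I can draw the figure.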